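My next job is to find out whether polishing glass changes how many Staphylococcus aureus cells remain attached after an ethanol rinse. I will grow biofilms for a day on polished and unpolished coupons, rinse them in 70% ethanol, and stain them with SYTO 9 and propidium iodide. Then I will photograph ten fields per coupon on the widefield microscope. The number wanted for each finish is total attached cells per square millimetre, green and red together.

Does anything about this combination need special handling? Ethanol can leave many staphylococcal biofilm cells looking like hollow green rings with these dyes. They are probably damaged, yet our widefield optics could pass them off as ordinary green cells. Labs differ in what they find, so for a survival estimate I would check our system with high-resolution images and colony counts.

But I am being asked for a total. A ring adds one to that total whether it is alive or damaged, and it still adds one if it blurs into a filled dot. Sorting the green cells would only move them between categories that I am about to add together.

I do need to count each cell once, so I will merge the channels before marking cells, which keeps anything showing both colours from being entered twice. I will divide by the imaged area, average the fields within each coupon, and compare finishes using coupons as replicates. I am booking the widefield microscope and going ahead with the ordinary count.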